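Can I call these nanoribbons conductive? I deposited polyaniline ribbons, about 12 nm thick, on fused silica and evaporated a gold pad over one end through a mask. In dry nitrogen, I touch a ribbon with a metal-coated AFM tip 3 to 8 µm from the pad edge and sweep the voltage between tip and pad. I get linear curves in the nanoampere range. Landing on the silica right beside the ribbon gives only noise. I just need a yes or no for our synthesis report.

Yes, the straightforward reading is justified.

A thickness of 12 nm would be a concern if the ribbons lay on a conductive support and you measured down through them. In that arrangement, current can leak from tip to support across as much as about 20 nm, and you need insulating and conducting reference particles to learn which heights are trustworthy. Reports on that distance are mixed, with far smaller limits on some instruments, so check it yourself if you ever switch to that geometry.

Your ribbons lie on silica, however, and the other electrode is micrometres away. There is no conductive surface beneath the tip for current to leak into, so a height cutoff has no bearing on your result. You can finish the usual analysis.

1. Use the topography to confirm that each ribbon runs unbroken from the pad to the contact point, and that the point is well clear of the gold edge.

2. Touch the pad before and after a series of measurements to verify that the tip is making good electrical contact.

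3. Fit I = GV + b to the low-voltage part of every curve. G is the conductance, and b absorbs any instrumental offset.

4. Apply the same fit to your neighbouring silica points. Their flat response already indicates that the bare surface is not carrying the signal.

5. Plot the resistance, 1/G, against distance from the pad. It should generally rise along a uniform ribbon, although variable tip contact can add scatter.

6. State that the ribbons conduct along their length in dry nitrogen, and include the distances, voltage range and silica background.

Your values include resistance at both contacts, so present them as two-terminal conductances. They do not reveal which charge carriers are involved, but they do answer the question in your report.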